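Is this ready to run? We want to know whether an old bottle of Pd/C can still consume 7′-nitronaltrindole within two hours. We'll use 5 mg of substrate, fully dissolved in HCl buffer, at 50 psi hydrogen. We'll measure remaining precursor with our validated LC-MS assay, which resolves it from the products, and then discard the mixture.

**Best answer**

Poor solubility is the usual worry in such a test, but your substrate will be fully dissolved.

More interesting is that you have a catalyst, an elaborate molecule and a supposedly passive additive, a combination that can divide the product among unexpected forms. Peptides, for example, gain mass from aldehydes hidden in bases added just to set the pH. In your mixture, some amine may emerge chlorinated (+34 Da), probably on the phenol ring.

That misleads people who need the amine's yield, identity or purity. You are asking only whether the precursor disappears, and keeping nothing. A molecule that becomes chlorinated amine has still been consumed, and your assay separates it from starting material. Run it as written, and read the remaining precursor at m/z 460.19.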